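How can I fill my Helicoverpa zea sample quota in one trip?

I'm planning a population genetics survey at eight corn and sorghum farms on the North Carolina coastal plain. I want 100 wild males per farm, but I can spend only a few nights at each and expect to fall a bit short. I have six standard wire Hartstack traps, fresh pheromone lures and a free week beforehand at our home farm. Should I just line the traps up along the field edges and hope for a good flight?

Take some white cheesecloth. Along corn and sorghum edges in your state, wrapped cones catch more males than bare ones, whether the moon is bright or dim, so using the traps as they are gives up specimens.

1. Get white cloth and some yellow, which can do as well or better. It should be dyed, fixed and washed without detergent. Skip spray paint, as its smell may interfere with trapping, although that rests only on anecdote.

2. Wrap the cone as well as the collector. This is the step to get right, because a wrapped collector on a bare cone gives no clear improvement.

3. In your free week, set out two blocks, each with one white, one yellow and one bare trap, spaced 20 m apart.

4. Run them for six nights, rotating positions every night and swapping lures among traps.

5. Each morning, divide each type's catch by that night's total. Comparing these shares stops one heavy flight from deciding the result.

Be conservative when booking nights. White wrapping can multiply the catch by about 1.4, 1.8 or five, and the reason for that spread is still an open question. I'd budget on 1.4 and keep a spare night or two, especially for any farm where moths are scarce, since the benefit is unproven in sparse populations.

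Why would cloth matter to a moth that flies in the dark? Males use their eyes along with the pheromone to locate the trap. Even with the same trap and fabric, white can take roughly half again as many as black. The cue is probably brightness against the foliage rather than hue, but you would do the same thing in either case.

If white or yellow leads bare wire consistently that week, put it on all six traps for the trip. If neither does, leave them bare and book extra nights.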